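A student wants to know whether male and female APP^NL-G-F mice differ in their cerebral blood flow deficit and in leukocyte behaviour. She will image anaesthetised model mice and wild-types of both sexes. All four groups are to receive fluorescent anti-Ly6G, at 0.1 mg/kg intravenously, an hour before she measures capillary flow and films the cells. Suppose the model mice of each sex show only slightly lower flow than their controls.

**1. Can she conclude that both sexes have a mild deficit?**

No. At this dose, anti-Ly6G lifts cerebral blood flow in anaesthetised APP^NL-G-F mice within 1.5 hours, with no lift detected in wild-types. A shared injection cancels out only when the groups respond alike. Her small gaps are deficits after anti-Ly6G, and they may understate the untreated ones.

**2. Not all labs get the same result. How can she tell whether it applies to her animals?**

Within each sex, she should give some model mice the antibody and others a matching volume of vehicle. For each mouse, she subtracts pre-injection flow from flow at her usual imaging time. A greater rise in the antibody group shows that the label changes her readout. Seeing labelled neutrophils still lodged in capillaries is no substitute, because that doesn't reveal how many were there beforehand.

**3. Which order should she adopt by default?**

She should measure flow in all four groups, then inject and film the leukocytes, and base the comparison of deficits between sexes on the pre-antibody values.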